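A hurried reader, seeing an antibiotic work better alongside the pump blocker reserpine, would conclude that the bacteria had been pumping the drug out. Yet in Mycoplasma hyopneumoniae, the reserpine dose borrowed from related species holds back growth unaided.

Similarly, muscle stem cells can seem naturally slow to wake after a large injection of barium chloride, when the injection has killed many and delayed the rest. Each tool disables the cells whose performance it was supposed to probe.

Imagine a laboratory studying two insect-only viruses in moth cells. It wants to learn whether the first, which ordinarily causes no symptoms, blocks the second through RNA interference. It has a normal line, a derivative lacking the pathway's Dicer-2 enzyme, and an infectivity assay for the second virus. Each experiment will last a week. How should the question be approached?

A week of treatment is being considered for cells whose tolerance is unknown, and incapacitated cells yield low numbers just as specifically inhibited ones do. The first virus stands where reserpine and barium stood, with the second virus's yield as the performance being judged. Mosquito cells without RNA interference can be ravaged by normally benign infections, which probably accounts for their seemingly superb blocking. If moth cells behave likewise, the laboratory could dismiss a pathway that matters.

That suspicion is cheap to test. Make the normal line the principal model, and first give both lines the first virus alone for the full week. Examine them microscopically and measure viability against their own uninfected controls. Counting out equal cells at challenge misses later deaths, while testing the second virus alone omits the suspect exposure. Only if both lines remain comparably healthy should continued blocking in the mutant be taken to mean that Dicer-2 is unnecessary.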